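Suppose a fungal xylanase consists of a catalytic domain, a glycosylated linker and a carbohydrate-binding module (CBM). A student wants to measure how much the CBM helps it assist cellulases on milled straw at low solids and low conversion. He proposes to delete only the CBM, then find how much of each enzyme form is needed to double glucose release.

**1. Why can his comparison exaggerate the benefit?**

His control keeps the linker, which can make a xylanase perform worse on straw than its bare domain, probably through nonspecific binding. The doubling dose can rise about fourfold, and the apparent CBM benefit rises by the same factor. The complete enzyme still outperforms both shortened forms.

**2. What should he measure instead?**

He should produce the complete enzyme, the domain with linker and the bare domain in one host. Working well below their melting temperatures, he should run replicate titrations into fixed cellulases and find the molar doses, F, L and B respectively, that give equal glucose release at several targets. B/F is the net benefit of CBM plus linker, L/B is the apparent linker effect, and their product is his original ratio.

**3. Can he simply divide his original ratio by four?**

No. Laboratories disagree in their results, and his enzyme may behave differently. He should test both truncations on his straw, using either if they agree within error and reporting both if they do not.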